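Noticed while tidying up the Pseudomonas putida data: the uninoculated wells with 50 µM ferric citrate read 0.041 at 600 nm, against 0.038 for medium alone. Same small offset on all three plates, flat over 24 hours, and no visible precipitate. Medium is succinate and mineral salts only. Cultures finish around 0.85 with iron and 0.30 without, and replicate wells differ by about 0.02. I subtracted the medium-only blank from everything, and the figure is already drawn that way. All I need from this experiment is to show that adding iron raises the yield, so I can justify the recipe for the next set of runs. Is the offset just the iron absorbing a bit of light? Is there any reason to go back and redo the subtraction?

Yes, the offset is most likely the ferric citrate absorbing a little light, and no, you don't need to redo the subtraction. Ferric citrate absorbs mainly in the UV and blue, with a weak tail at longer wavelengths. A small, flat reading on all three plates with no precipitate is just what you'd expect.

The offset is 0.003, against an iron effect of about 0.55 and replicate differences of about 0.02. Using the matched blank would shrink the effect by roughly half a percent, which wouldn't be visible on the figure. Your conclusion that adding ferric citrate nearly triples the final OD stands.

Keep the figure, state in the legend that the medium-only blank was subtracted from all wells, and go ahead with the 50 µM recipe for the next runs.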